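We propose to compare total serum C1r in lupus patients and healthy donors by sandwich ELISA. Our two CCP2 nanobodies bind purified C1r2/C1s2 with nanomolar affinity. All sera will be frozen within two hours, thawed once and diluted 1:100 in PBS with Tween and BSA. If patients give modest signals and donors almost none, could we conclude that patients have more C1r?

Unequal sample handling is the obvious objection, but your freezing and thawing are matched. My concern is that the groups may differ in what the target is bound to. Partners can conceal recognition sites, making the group with more concealment look poorer in protein. Microscopists meet something similar when a precursor-specific antibody misses vesicles in cells with no detectable cleavage, possibly because its site is covered.

Healthy serum contains abundant C1r, nearly all within calcium-dependent C1. Your result might therefore reflect less intact C1 in patients, with no increase in total C1r.

I would not accept the conclusion. CCP2 nanobodies can miss serum C1r at 1:100 despite their affinity, probably because C1 hides the epitopes. Please dissociate it with 5 mM EDTA in the diluent for both groups and the standards. Before comparing groups, verify that EDTA raises the donor signal while leaving purified C1r unchanged.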